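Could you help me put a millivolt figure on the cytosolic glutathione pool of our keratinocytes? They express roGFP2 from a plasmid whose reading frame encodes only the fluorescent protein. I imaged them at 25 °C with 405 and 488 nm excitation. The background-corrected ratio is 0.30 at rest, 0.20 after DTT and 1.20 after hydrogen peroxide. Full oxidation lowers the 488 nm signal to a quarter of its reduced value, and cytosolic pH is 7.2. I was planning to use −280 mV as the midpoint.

Your planned midpoint is appropriate. It would need revisiting if glutaredoxin were fused to the sensor's N-terminus, because attaching a domain can change the protein and make its midpoint roughly 10 mV more negative. Your plasmid encodes roGFP2 alone. The cells' own glutaredoxins help it equilibrate with glutathione, but as separate catalysts they leave its midpoint unchanged. You can follow the standard calculation.

1. Confirm that the DTT and peroxide responses both reached a plateau and were recorded with the same settings as the resting images. These endpoints define the whole scale.

2. Calculate the degree of oxidation with OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. R is the resting ratio, Rred and Rox are the reduced and oxidized endpoints, and k is the oxidized intensity divided by the reduced intensity at 488 nm. With k = 0.25, you get 0.10/(0.225 + 0.10), or about 0.31.

3. Check that the sensor is within its useful range of roughly 10–90% oxidation. Your value is comfortably inside. If a later treatment pushes it near either limit, repeat the measurement with a second sensor of overlapping range, using that sensor's own midpoint.

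4. Convert to a potential with E = E°′ + 12.85 ln[OxD/(1 − OxD)], which gives millivolts at 25 °C. With E°′ = −280 mV, the logarithmic term contributes about −10 mV, giving −290 mV.

5. Correct for pH by subtracting 59.16 × (pH − 7) mV. At pH 7.2 this removes about 12 mV, so the estimate is −302 mV.

6. Repeat the calculation for each independent culture to estimate the variation. Report approximately −302 mV for these readings, and state the construct, midpoint, temperature and pH so that others can compare their values with yours.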